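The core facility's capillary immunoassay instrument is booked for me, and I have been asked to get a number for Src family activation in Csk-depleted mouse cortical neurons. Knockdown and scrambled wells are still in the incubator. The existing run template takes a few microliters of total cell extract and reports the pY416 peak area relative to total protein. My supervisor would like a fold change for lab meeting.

A quick run could return a fold change near one and lead me to report, wrongly, that nothing was activated. Csk restrains kinase at the plasma membrane, but each capillary would also receive the internal kinase that hardly responds. Precise peak integration cannot undo that mixing.

So the preparation has to change. I will tag intact neurons with membrane-impermeable sulfo-NHS-biotin at 4°C, quench with glycine, and make a 1% Triton extract containing protease and phosphatase inhibitors. Part becomes my input, and the rest goes onto streptavidin beads. The kinases are only passengers on the tagged proteins, so they must not meet SDS until I elute the washed beads.

Eluate and input will share a run at fixed proportions. My number is the eluate pY416 area over the input pY416 area, divided by the same ratio for the paired scrambled well. I will also plot the areas separately, because widespread activation would lift both.

I know of no validation on this instrument, so I will first check elution buffer compatibility, linearity and no-biotin background.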